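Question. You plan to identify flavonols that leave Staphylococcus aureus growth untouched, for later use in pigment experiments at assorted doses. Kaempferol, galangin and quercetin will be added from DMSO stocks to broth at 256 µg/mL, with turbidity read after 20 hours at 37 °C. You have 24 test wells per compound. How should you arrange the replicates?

Model answer. Every replicate would use a single heavy loading of a poorly soluble substance. Such substances can gather into unavailable forms, so that more achieves less. In microscopy, repeating certain fluorescent protein tags barely adds brightness, probably because the copies stick together.

Here, replicates could agree perfectly on normal growth, while a lower dose inhibits and confounds the pigment work.

Some flavonols allow growth again at only two to four times their minimum inhibitory concentration. The cause is unproven, others need high doses, and laboratories disagree, so each needs checking in this strain. I would spend the wells on seven twofold steps from 8 to 512 µg/mL on three separate days, with constant DMSO, adding solvent controls and cell-free blanks. I would read every well, and call a compound inactive in that range only if none is inhibited.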